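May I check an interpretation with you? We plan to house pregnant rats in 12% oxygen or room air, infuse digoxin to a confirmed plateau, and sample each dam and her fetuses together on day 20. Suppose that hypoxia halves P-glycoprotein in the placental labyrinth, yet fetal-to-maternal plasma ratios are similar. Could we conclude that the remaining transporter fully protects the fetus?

Altered maternal clearance is the obvious objection, but paired ratios at plateau allow for it.

My concern is that you'd be arguing from a lack of response in a marker whose route is unverified. A marker that can detour around a defence looks much the same whether that defence is strong or weak.

Digoxin behaves this way in mouse placenta, despite working well in brain. Being narrow and poorly membrane-permeable, it probably follows gap junctions across the two syncytial layers, missing the P-glycoprotein between them. Rats have similarly coupled layers, so you might declare the fetus protected while other drugs get through more easily.

That is only a suspicion in rats, so test whether full inhibition moves your digoxin ratio. Alongside it, test paclitaxel, which is wider and lipophilic and should respond more strongly. If it does, use it for the hypoxia comparison, dialysing maternal and fetal plasma from each group so that you can correct for protein binding.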